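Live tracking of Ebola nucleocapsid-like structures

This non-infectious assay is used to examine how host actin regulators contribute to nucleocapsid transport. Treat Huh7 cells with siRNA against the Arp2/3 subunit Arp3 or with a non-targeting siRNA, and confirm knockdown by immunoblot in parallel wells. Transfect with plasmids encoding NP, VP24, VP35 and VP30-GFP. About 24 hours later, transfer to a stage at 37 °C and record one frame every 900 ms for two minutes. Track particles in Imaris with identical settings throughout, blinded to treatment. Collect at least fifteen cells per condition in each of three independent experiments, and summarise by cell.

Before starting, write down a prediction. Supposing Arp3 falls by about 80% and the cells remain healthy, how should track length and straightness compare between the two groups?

Tracks should be shorter and less straight after Arp3 knockdown. Control cells should show long, directed runs among many locally moving particles, whereas depleted cells should show fewer runs and more confined jiggling. Some runs will probably survive, since about a fifth of the Arp3 remains and knockdown varies between cells.

Arp2/3 nucleates the branched actin that grows behind a particle and pushes it forward. Removing an essential subunit weakens that sustained push, so random motion makes up more of each track. Net displacement falls, as does straightness, which is displacement divided by path length.

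This prediction would fail if particles made from so few proteins could not engage actin as nucleocapsids do in infection. However, NP, VP24 and VP35 build the helical core and its outer layer, and together suffice for actin-dependent transport, with VP30-GFP supplying the label. The host provides the actin machinery, and the missing matrix protein and glycoprotein serve mainly in budding and entry. The reduced system is therefore well suited to this comparison.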